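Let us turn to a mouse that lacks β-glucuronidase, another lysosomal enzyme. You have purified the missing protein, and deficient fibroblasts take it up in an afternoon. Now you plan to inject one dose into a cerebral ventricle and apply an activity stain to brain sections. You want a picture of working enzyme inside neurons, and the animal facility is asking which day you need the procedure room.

Your fibroblasts tempt you to say tomorrow, but they were bathed in enzyme, whereas neurons lie deep in tissue. With β-galactosidase, the first day's stain sits mainly around vessels, and hippocampal neurons need roughly two days to show activity. The evidence is slim, and your enzyme may keep a different schedule. So book a pilot for days two, three and four, and judge vessels and neurons separately each time. Let the neurons decide your final collection day. And if someone shows you blank neurons from day one, ask for a later brain before accepting that delivery failed.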